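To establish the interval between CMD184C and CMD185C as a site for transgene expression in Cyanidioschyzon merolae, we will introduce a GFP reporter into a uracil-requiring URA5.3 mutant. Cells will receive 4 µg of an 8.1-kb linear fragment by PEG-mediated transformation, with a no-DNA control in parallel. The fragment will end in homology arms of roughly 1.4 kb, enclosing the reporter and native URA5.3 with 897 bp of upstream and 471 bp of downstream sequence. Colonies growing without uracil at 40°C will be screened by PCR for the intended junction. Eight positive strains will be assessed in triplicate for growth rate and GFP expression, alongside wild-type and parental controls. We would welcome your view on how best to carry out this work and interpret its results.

My first thought is that the marker could recombine with the mutant URA5.3 gene and repair it. That would give uracil-independent colonies beyond any revertants on the no-DNA plates, but they would fail the junction PCR. To mislead me, a strain would need both correct targeting and a second event. With the targeting arms at the fragment's recombinogenic ends, I expect that to be uncommon, and very unlikely across most of eight strains. Simple repair would also only restore a function the cassette already supplies.

What else differs between the transformants and their controls? The parent needs uracil, and supplementation may not fully restore its growth, so that difference needn't cancel and could hide a small insertion cost. I would make wild type the main growth reference, comparing it with the transformants without uracil, and compare all strains together with uracil. Pigment autofluorescence should subtract reasonably well if light and growth phase are matched.

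I would go ahead as planned. I'd purify the colonies, check both junctions with primers outside the arms, and confirm loss of the empty-site product. Copy-number qPCR or a Southern blot would identify any extra copies before expression is compared. Then I'd measure exponential growth and per-cell GFP under matched light and aeration. I expect correctly targeted single-copy strains to show similar GFP levels and near-wild-type growth, which would establish the interval as a usable expression site under those conditions.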